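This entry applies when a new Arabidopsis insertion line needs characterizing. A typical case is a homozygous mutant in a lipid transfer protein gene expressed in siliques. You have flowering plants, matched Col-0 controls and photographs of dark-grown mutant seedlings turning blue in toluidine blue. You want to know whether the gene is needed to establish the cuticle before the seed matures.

Seedling staining is the customary evidence, but leaky seedlings can come from embryos that sealed normally.

1. Dissect fully expanded, undried embryos of both genotypes. Younger ones mislead, because wild type only begins excluding dye around mid torpedo.
2. Discard injured specimens, since wounds admit dye.
3. Stain for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then rinse five times to remove loose dye.
4. Compare many embryos, since only some may leak. Assign an embryonic defect only if mutant staining exceeds that of largely unstained Col-0.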